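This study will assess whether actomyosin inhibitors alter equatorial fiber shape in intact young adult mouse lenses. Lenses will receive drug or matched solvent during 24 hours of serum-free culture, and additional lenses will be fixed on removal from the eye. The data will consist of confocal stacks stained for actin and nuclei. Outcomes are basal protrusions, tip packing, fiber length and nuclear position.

**Eligible cultures.** The primary analysis will use lenses maintained in 1 ng/mL FGF2. Explant differentiation doses near 100 ng/mL are unsuitable, since protrusion loss and tighter packing at only 5–25 ng/mL could already obscure treatment differences. Inhibitors must be below their toxic concentrations in this medium. Starting doses will be 40 µM (S)-nitro-blebbistatin, 50 µM Y27632 and 100 µM NSC23766, as fibers become abnormal at 50, 100 and 200 µM, respectively.

**Control validation.** Because support for these doses is sparse and mainly descriptive, each FGF2 batch will be checked by registering vehicle and fresh images at the fulcrum. Spikes and stress fibers in the hexagonal zone will suggest insufficient FGF2. Compressed tips with absent posterior lamellipodia will suggest excess. Either finding will prompt testing of 0, 0.5, 1 and 5 ng/mL and repetition at the closest match.

**Treatment comparison.** Drug and vehicle will then be compared within corresponding zones. Shortened fibers with apically displaced nuclei will indicate effective inhibition. Negative lamellipodia findings will be interpreted cautiously, since even 1 ng/mL may reduce these structures.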